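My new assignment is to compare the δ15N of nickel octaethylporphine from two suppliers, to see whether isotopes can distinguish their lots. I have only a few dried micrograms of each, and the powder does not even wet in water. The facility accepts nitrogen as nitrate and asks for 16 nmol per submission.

Above all, I must make the 0.05 M potassium persulfate in a full 0.5 M NaOH. Autoclaving in that reagent converts the similarly hydrophobic vanadyl complex almost completely without ultraviolet light. Poor persulfate yields probably come from insufficient base, so loading extra powder to offset insolubility could simply waste it. I will start with 16/4 = 4 nmol per vial and measure recovery. Nickel complexes remain unproven, so I will retain six hours of irradiation in dichloromethane before drying until unirradiated splits match in yield and δ15N.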